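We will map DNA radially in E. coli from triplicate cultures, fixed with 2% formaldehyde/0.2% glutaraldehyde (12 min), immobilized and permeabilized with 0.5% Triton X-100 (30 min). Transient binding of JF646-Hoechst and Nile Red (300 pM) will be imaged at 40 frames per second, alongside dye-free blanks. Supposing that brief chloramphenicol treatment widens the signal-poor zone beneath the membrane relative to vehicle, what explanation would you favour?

Let's ask what we are counting: JF646-Hoechst binding events at accessible DNA. A wider dark zone could mean that DNA moved inward, or that peripheral DNA stopped binding dye. Dye-free blanks cannot distinguish these. But the probe must cross the periphery to label the centre, so poor penetration would darken the core first. We would need drug-induced masking specifically of peripheral DNA, which is unlikely in identically permeabilized cells.

Could our boundary have moved instead? Triton can extract inner-membrane lipid and bias Nile Red toward the outer membrane, but that offset is only roughly 20–30 nm and should be similar in both arms. Fixation is likewise shared. These would matter mainly for a very small widening.

If the DNA had stayed put, its absolute width would be unchanged at matched localization counts. With real contraction, we should see a narrower DNA profile, generally denser, inside an essentially unchanged cell outline.

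We should favour real nucleoid compaction away from the membrane, a well-established response to chloramphenicol. Blocking translation plausibly removes the outward pull from coupled transcription, translation and membrane insertion, while stalled ribosomes help crowd the DNA inward. The images would support retraction, although they would not separate those two mechanisms.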